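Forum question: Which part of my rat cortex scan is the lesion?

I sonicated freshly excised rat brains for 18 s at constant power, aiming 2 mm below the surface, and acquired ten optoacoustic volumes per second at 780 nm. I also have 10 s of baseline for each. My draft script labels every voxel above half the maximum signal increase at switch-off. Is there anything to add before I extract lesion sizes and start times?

Best answer: Replace your amplitude cutoff with a test for interrupted heating curves. Coagulating brain can dim mid-sonication, probably because extra scattering blocks light, leaving the core with less gain than its neighbors. Average fractional change from baseline in thin shells shaped like the focus, then fit A(1 − exp(−t/τ)) over those 18 s. Label shells that climb above noise, break off, and fit badly, starting at R² < 0.95. The innermost turning point gives the likely start time. This has not held in every lab, so compare with stained sections.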